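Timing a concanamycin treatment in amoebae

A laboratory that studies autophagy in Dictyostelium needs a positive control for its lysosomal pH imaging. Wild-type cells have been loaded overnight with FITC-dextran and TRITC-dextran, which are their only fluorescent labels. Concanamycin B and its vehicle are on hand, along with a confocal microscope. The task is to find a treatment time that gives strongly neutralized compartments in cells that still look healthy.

Exposure time needs special care when drug-induced GFP-Atg8 puncta are taken as a measure of autophagic flux. An inhibitor can cause that reporter to collect in aggregates or on other membranes, so an autophagy-null strain is needed to set the longest acceptable treatment.

These cells, however, carry only dextrans, and the quantity of interest is acidity itself. Acid quenches FITC while leaving TRITC largely unaffected, so neutralization raises the ratio of green to red. No part of the signal is being attributed to autophagy. An ordinary time course in wild type is the right approach.

1. Wash away external dextran and let the cells settle in imaging dishes containing a medium with low background fluorescence.
2. Add 1 μM concanamycin B to half of the dishes and an equal volume of vehicle to the rest.
3. Image both channels at 30, 60, 90 and 120 minutes. Keep the settings fixed, avoid saturated pixels, and use a fresh field each time because FITC bleaches readily.
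4. Outline compartments in the red channel, so that acidic ones are included. Subtract background from each channel and divide green intensity by red. Average the ratios within each cell, then across cells.
5. Record rounding, detachment and lysis, and rule out times at which the cells deteriorate.
6. Repeat on three separate days, and plot the drug and vehicle ratios against time.
7. Choose the earliest time at which the treated ratio is near its plateau and clearly above vehicle. Neutralized compartments should appear yellow in merged images. If the ratio is still rising and the cells remain healthy, extend the series.

Use this exposure for the positive control, with a vehicle dish in every session. The ratios indicate relative acidity. To report actual pH values, also prepare a standard curve from cells equilibrated at known pH.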